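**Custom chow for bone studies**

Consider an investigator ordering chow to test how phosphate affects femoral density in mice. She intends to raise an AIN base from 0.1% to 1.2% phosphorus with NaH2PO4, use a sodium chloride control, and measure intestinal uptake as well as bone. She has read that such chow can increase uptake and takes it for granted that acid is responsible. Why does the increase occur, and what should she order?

The salt does add acid, which sodium chloride cannot mimic, but acid is only a suspect in the increase. Rats can show the increase, though their jejunal vesicles do not when all diets are at pH 7.2. Reports conflict between laboratories, and mice may differ, so she needs her own comparison.

She should also order chow containing 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram, allowing for its sodium and nearly 2% potassium, and verify the pH match in water slurries. Feeding all three diets together, she should credit phosphate only with bone or uptake changes that persist at matched pH.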